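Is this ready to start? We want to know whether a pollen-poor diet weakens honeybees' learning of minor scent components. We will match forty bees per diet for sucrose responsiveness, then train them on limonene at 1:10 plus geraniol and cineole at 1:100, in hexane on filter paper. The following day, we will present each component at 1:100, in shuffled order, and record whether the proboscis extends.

Most people would ask whether diet changes the appeal of the reward, but your sucrose matching addresses that. I would look instead at certifying something as intact from a single strong challenge. A response with capacity to spare stays full while the process driving it declines. Vascular muscle cells, for instance, can keep their maximal response when cyclic AMP signalling is partly inhibited, probably because they need little active kinase. The deficit shows at lower stimulus doses.

Your 1:100 puff is probably the saturating dose. Underfed bees might remember geraniol much less well and still extend, leading you to call the diet harmless.

So change the test first. At concentrations used in training, even weakly learnt components can trigger extension, and equalising the concentrations does not prevent it. Add 1:1000 for every component, tenfold below your weakest training level, and present it before 1:100. Between tests, give a blend trial rewarded for only 0.5–1 second. Check that separate bees on each diet can learn and discriminate each odorant at 1:1000, then compare the diets at that dilution.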